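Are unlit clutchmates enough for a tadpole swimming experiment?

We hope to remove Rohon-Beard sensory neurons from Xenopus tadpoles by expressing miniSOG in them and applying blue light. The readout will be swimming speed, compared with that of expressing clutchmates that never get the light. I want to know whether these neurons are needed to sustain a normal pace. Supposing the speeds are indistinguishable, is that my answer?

Only if the unlit tadpoles swim normally, so measure that first. C. elegans with miniSOG in touch neurons can move poorly without ever receiving the light treatment. This is known from just one worm strain, and labs' results are mixed. It does not tell you whether tadpoles are affected, so make no assumption in either direction.

The difficulty is that both of your groups express the construct. If they are both impaired, you could see identical speeds after destroying neurons that really are needed.

Raise unlit expressing tadpoles, transgene-free clutchmates and unrelated wild type to the same stage. Record them together under the conditions of your main experiment, and account for dish and clutch in the analysis. The wild type matters because clutchmates could share a slow background. Give some transgene-free animals the blue exposure too, so you know what the light itself does.

You are looking for unlit carriers that keep pace with both references, and no effect of light alone. Given that, use your clutchmate comparison. If the unlit carriers are slower, set the null aside and try another line.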